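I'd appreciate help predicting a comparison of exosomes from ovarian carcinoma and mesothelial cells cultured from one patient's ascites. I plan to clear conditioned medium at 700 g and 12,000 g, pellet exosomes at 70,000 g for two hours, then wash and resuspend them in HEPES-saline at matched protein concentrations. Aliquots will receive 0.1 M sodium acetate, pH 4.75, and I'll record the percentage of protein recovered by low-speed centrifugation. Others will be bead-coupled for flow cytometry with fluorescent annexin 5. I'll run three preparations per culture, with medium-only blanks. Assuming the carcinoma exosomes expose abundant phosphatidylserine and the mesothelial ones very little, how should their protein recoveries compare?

The carcinoma exosomes should give the higher protein recovery, probably by a clear margin, with more of the mesothelial material staying in the supernatant. The direction is easier to predict than the exact percentages.

Exposed phosphatidylserine gives a vesicle a charged, hydrated surface that helps keep it dispersed. Acetate at pH 4.75 partly protonates and screens those headgroups, favouring aggregates large enough to pellet at low speed. A surface dominated by phosphatidylcholine and sphingomyelin changes much less over that pH range, and unaggregated exosomes barely sediment in such a spin.

Could proteins drive the precipitation instead? Many are least soluble near pH 5, so some recovery from both preparations is likely. However, pelleting and washing remove most of the free protein that could precipitate in bulk, you are matching input concentrations, and the medium-only blanks will show what the medium contributes. To erase or reverse the difference, the vesicles' own proteins would have to dominate aggregation or strongly favour the mesothelial sample. That is possible, but nothing here points to it, whereas the lipid difference you are assuming is large. You also have annexin 5 as a separate measure of PS, so that assignment doesn't rest on precipitation.

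Express pellet protein as a percentage of input after subtracting the blanks. Across your three preparations, expect higher recovery to accompany strong annexin staining for the carcinoma exosomes, and lower recovery to accompany weak staining for the mesothelial ones.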